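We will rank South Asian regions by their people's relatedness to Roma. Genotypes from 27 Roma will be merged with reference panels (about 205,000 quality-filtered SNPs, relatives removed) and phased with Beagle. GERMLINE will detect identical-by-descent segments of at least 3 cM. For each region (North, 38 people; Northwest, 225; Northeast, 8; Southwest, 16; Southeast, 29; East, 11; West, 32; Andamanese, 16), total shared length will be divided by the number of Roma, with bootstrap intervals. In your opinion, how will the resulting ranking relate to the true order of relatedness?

The denominator counts only the Roma, yet every additional reference individual brings more opportunities to share segments. Each score is therefore average pairwise sharing multiplied by that region's sample size.

The imbalance is large enough to dominate. With equal relatedness, Northwest would score about six times North and 28 times Northeast. It will almost certainly rank first, whether or not it is truly closest, and the remaining order will partly track sample size. Bootstrapping preserves this bias.

Divide instead by the number of pairs, 27 times each region's sample size, bootstrap over individuals, and check with equal-sized subsamples. Northwest may well still lead, but only the corrected ranking would be evidence of that.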